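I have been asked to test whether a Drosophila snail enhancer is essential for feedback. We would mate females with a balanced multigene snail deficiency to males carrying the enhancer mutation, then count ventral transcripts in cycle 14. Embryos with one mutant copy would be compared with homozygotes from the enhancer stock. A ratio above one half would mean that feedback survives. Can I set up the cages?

The argument treats a many-gene deletion as though it did one thing. Biological functions share parts, so a single intervention often hits several, and the one we had in mind gets the whole result. I remember that depleting Sec22b to cut one supply route in dendritic cells can also deplete a set of endosomes, which may explain some of the failure in antigen presentation.

My intended change is embryonic copy number. The accompanying change is that only one group has deficiency mothers, whose eggs probably differ. That can push snail expression up despite its being zygotic. An enhancer mutant with no compensation could read about three quarters, and I would wrongly declare the enhancer dispensable.

So I need another cage first. I will cross deficiency fathers to enhancer-stock mothers of exactly the genotype that produces my two-copy controls, and run the original direction alongside. I will bootstrap both ratios and their difference. If they disagree, I will report both and judge feedback from the paternal deficiency.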